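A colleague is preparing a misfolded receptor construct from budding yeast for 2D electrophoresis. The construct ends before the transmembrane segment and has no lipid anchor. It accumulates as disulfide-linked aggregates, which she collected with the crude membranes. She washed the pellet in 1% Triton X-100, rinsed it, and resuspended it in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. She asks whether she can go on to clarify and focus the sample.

She can go ahead as planned. A Triton wash is a concern when disulfide-linked aggregates are made of a protein embedded in the membrane. Detergent can turn those into larger masses that resist even reducing urea/thiourea buffer, probably because the uncovered transmembrane segments stick together. Such samples should be washed without detergent, or left unwashed, and dissolved directly.

Her construct, however, stops before the transmembrane segment and carries no lipid anchor. There is no membrane-spanning region for Triton to uncover, so that concern gives her no reason to start again. The wash is doing the same job that it does for bacterial inclusion bodies, removing lipids and unrelated membrane proteins from the aggregate.

She should mix the suspension for an hour at room temperature, giving the DTT time to break the disulfide links. She can then clarify at 16,000 × g for 45 minutes at 20°C, add ampholytes to 0.5% to the supernatant, and focus it. The usual immunoblot of the finished gel will show where the construct runs.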